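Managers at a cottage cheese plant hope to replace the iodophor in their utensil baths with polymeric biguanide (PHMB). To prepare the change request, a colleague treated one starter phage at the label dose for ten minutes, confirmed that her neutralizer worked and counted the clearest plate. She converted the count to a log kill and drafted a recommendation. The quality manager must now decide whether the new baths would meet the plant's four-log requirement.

The change should wait, because one plate at one time cannot support it. PHMB can make phages stick together while remaining infectious. A hundred stuck together give one plaque, which would pass for two logs of kill. Her neutralizer check could not reveal this, as it never put phage in working sanitizer.

What matters most is whether titers agree across dilutions and behave sensibly over time. She should repeat the work as follows.

1. Set up three independent runs with at least 10⁷ plaque-forming units (PFU) per mL, 1% whey, a water control and several strengths, including the label dose.
2. Withdraw samples before dosing and after 2, 10, 20 and 30 minutes, straight into a 50-fold dilution in validated neutralizer. Mix and hold them all alike.
3. Plate every tenfold step, going beyond where plaques should run out, since clumps may come apart when diluted.
4. Convert each count separately, using PFU/mL = plaques × 50 ÷ (mL plated × dilution), where a thousandfold dilution is 0.001.
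5. Examine neighboring dilutions plated at equal volumes. Of their N combined plaques, about N/11 belong on the more dilute plate, with standard deviation 0.29√N.
6. Examine the time course for rises larger than the scatter in water.

Should either examination fail repeatedly, the request must say that inactivation cannot be quantified and aggregation is suspected. She must neither average nor choose a favorite plate. The highest well-supported titer at ten minutes or later gives minimum survival. If it exceeds one ten-thousandth of the control, the product misses the requirement regardless.

Should both pass, she may report log₁₀(control titer ÷ treated titer) as a PFU reduction, although durable clumps remain possible. The dairy evidence is narrow and the bias unmeasured, so she should compare treated and untreated phage by electron microscopy. Whole particles in clusters point to aggregation, while emptied heads and detached tails show destruction. Approval also needs several isolates, because close relatives can differ greatly in tolerance.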